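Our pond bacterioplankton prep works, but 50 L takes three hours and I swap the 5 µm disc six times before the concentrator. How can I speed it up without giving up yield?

Replace the 5 µm disc with a much coarser pleated capsule or cartridge, and put a screen ahead of it. Six swaps point to too little prefilter area: a 47 mm disc offers about 15 cm² and a 142 mm disc about 130 cm², whereas capsules offer 1,000 cm² or more. Don't match the disc's rating, because fibrous media trap bacteria within their thickness. Even a pleated 20 µm cartridge can cost you a third of your cells.

For the next run, I'd do the following:

- Draw water from below the surface, clear of the sediment, and pass it through 100 µm and then 20 µm nylon mesh. This removes zooplankton and large algae, and the mesh rinses clean in seconds.
- Start with a 35 µm pleated polypropylene capsule of 1,000 to 2,000 cm². The best rating is uncertain for pond water and may vary by product, so test one before buying several.
- Flush it, vent the air and start at 1 to 2 L per minute. Keep the pressure drop below about 0.3 bar, as forcing it compacts the cake and can burst algae.
- Start concentrating once the first few litres are through, so the two steps overlap.

Prefiltration should then take 25 to 50 minutes. Time the stages separately, because the concentrator may become the limit. If it is a tangential flow unit, finishing 50 L in an hour needs about 0.85 L per minute of permeate. If it falls short, clean it and check its clean water flow, then add membrane area rather than pressure. To protect yield, finish by recirculating for five minutes with the permeate closed, draining, and pooling with one or two small rinses of permeate.

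Capsule ratings are often nominal, so compare old and new methods on the same water at full volume. Count bacteria before and after prefiltration and in the concentrate, and go coarser if recovery falls clearly short of the disc's. Expect more algae and flagellates to get through. If that matters, remove them by flow sorting, or keep your usual disc after the capsule, where it should last somewhat longer.

If capsules cost too much, or you need exactly the same cutoff, use the meshes with two 142 mm discs in parallel, valved so you can change one while the other runs.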